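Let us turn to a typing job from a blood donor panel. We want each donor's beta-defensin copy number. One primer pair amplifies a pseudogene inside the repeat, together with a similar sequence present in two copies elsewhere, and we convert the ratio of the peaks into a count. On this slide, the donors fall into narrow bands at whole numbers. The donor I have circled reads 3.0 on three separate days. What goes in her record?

Notice that everything rests on one primer pair, sitting in a pseudogene, where uncatalogued variants accumulate. A variant under either primer can stop one copy amplifying. A woman with four copies then lands squarely on three, every day you test her. Those narrow bands show precision, but they cannot show accuracy. So write "3 detected, 4 not excluded" and name the assay. Three remains likelier, so don't raise it. To confirm it, measure other sites in the repeat, using multiplex ligation-dependent probe amplification or about three ratio assays with separate primer sites and references.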